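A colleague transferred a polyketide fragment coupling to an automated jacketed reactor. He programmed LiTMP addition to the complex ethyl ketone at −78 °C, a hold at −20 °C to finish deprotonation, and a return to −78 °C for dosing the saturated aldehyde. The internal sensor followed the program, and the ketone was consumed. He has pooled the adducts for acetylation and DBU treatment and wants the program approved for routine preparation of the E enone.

The hold at −20 °C should be changed before approval. Ketone consumption says nothing about the eventual alkene geometry. In a reactor, as in a flask, letting this kind of enolate exceed −30 °C can produce roughly one part Z to three parts E two reactions later. DBU cannot be trusted to bring every adduct to E, and the programmed recooling is no safeguard.

Keep the first 30 minutes at −78 °C, then program 20 minutes at −50 °C before cooling back for aldehyde dosing. Control from the internal sensor, since the contents can run warmer than the jacket, and feed the base slowly enough to avoid spikes.

Keep the existing batch apart and allow for an isomer separation. Take a sample of it, and one from a small run of the revised program, through acetylation and elimination. Integrate the β-vinyl signals in each crude NMR spectrum, where E normally lies downfield, and confirm E by an NOE between the α-methyl and γ-protons. The temperature boundary is only loosely known, so approval should rest on this check.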